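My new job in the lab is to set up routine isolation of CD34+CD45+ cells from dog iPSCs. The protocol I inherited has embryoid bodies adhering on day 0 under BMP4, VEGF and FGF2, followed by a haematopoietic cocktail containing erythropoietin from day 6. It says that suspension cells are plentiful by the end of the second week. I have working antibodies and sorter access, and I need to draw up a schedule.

Above all, I must put the sort on day 7 after plating. That feels premature, with the cocktail barely added and round cells only starting to lift, but days 6–7 are when the double positives show best. They may have disappeared by day 9, so waiting for a rich suspension would mostly buy me erythroid cells. Evidence for this window is narrow, so I will test our line every day from day 5 through day 9. I will keep whichever day gives the most viable double-positive cells per well.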